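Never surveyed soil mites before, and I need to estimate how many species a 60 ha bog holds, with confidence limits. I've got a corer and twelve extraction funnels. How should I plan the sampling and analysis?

I'd take about 96 cores, stratified by habitat, and estimate richness with Chao2, treating the result as a minimum. Identification will limit you most, so line up a specialist now and consider restricting the survey to adult oribatids, which usually dominate in bogs.

1. Run twelve pilot cores first to test extraction and time the sorting. A core can yield hundreds of mites, and identification may take months overall.

2. Map hummocks, lawns, hollows and wooded margins. Allocate random points roughly by area, with at least ten per habitat, because small habitats hold species of their own.

3. Take cores about 5 cm wide and 10 cm deep, including the living moss. Cut around the corer with a serrated knife to avoid compressing the Sphagnum.

4. Collect twelve cores per trip so that none waits long, with four trips in late spring and four in autumn. Include every habitat in each batch, and keep the cores cool in transit.

5. Extract into 70 to 80 percent ethanol for seven to ten days, or until completely dry. Invert the cores and raise the heat gradually, since fast drying kills mites inside. If wet cores dry too slowly, split each across two funnels and allow extra runs. Funnels recover aquatic species poorly, so also wash some pool moss through a fine sieve and list those finds separately.

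6. Record adults by core, keeping vouchers of every morphospecies. Have the specialist check those found in only one or two cores, as they drive the estimate.

7. Analyse presence per core with iNEXT in R, which gives Chao2, its 95% interval and an accumulation curve. Cores are the right unit because mites are strongly clumped.

Report the observed count, estimate and interval, noting that the true total may exceed the upper limit. If the estimate is still rising as cores accumulate, sample further in the habitats yielding most new species, or report richness extrapolated to twice your effort.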